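Dear student,

The liquid on lung cells grown in air may be a thin film in one line and several times deeper in another. Nanoparticles possibly take longer to get through the deep layer, making the cells beneath seem sluggish. A ranking can owe its order to a difference that nobody meant to compare.

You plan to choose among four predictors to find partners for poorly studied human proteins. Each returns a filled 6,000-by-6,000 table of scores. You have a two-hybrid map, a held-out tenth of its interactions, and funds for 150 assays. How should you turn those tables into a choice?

Your models are the cell lines, and their overlooked difference is how much weight they put on the diagonal. The liquid's role is unproven, but this one is established: proteins bind themselves far more often than they bind a randomly chosen other protein. Rank the tables whole, and a model that loves self-pairs may win, pass your assays with real homodimers, and leave you almost no partners.

Begin by counting self-pairs in each model's top 500. Then delete the diagonal and training pairs, remove self-interactions from your held-out set, and compare precision in a fresh top 500. Judge the diagonal in its own contest, against random self-pairs. Spend your assays on the model that leads among different proteins, using its masked list alongside positive and random reference pairs.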